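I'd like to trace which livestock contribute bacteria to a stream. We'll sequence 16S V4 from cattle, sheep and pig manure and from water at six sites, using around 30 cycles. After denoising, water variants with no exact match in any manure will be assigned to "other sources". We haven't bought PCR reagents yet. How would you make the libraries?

Exact matching is upset by any alteration to a sequence, whereas accuracy claims generally cover a single sort. Shopping by the claim can leave you exposed to the sort that is hardest to clean up.

A polymerase's fidelity covers point errors, which denoising mostly fixes. In your water extracts, though, an incomplete cattle-derived strand could finish on a pig-derived template. If that chimera evades the caller and matches no manure, it inflates "other sources", and the livestock contribution is understated.

Select your enzyme on measured chimeras, which fidelity doesn't predict. AccuPrime and KAPA HiFi are sensible candidates, although support comes from one laboratory. Test them on a known mock mixture, plus manure and water extracts, at 30 cycles and fewer. Compare the mock's chimeric fraction and denoised errors, and check that the water gives enough product, particularly with KAPA. Then use one enzyme throughout, at the lowest workable cycle number.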